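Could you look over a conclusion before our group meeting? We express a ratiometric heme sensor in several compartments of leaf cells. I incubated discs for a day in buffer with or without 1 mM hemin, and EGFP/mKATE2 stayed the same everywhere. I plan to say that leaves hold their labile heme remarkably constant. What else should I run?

That conclusion would credit the cells with buffering hemin they may never have absorbed. Without surfactant, bathing can leave even cytosolic sensors unmoved, probably from poor entry.

Drive synthesis instead. Give separate discs 24 hours with the precursor 5-aminolevulinic acid (0.5 to 2 mM, in darkness) or the inhibitor gabaculine (125 to 500 µM), alongside mocks. The first should raise heme and depress cytosolic, plastid and mitochondrial ratios, and the second should do the reverse. Nuclei hardly shift. Because labs report mixed outcomes, repeat hemin in parallel to check your system.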